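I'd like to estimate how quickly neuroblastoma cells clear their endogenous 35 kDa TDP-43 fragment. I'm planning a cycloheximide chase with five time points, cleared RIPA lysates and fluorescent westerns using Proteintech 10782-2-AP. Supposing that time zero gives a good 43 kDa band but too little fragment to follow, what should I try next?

Best answer: You'd be judging one form's abundance with a tool proven on another, and uneven detection easily masquerades as rarity. Plankton counters can miss red-fluorescing symbionts entirely while the usual orange ones shine on the same filter. Your parent band could be equally false reassurance, leading you to abandon a measurable fragment.

Change the antibody first. Yours can miss basal fragment despite its overlapping immunogen, and nobody knows why. Try Abcam ab57105 on PVDF, 1:1,000 overnight at 4°C, with a near-infrared anti-mouse secondary. Just exposing the old blot longer may only raise background. Other labs have mixed results, so check on spare time-zero lysate that the band would still be quantifiable after dropping by more than half.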